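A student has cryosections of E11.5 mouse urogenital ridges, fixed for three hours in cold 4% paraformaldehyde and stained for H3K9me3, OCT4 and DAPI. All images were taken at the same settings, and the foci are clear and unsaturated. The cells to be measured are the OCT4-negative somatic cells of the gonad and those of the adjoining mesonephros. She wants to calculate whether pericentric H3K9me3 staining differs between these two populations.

Measured intensity is roughly background plus the amount of mark multiplied by its detection efficiency. A background-subtracted ratio therefore reflects abundance when both populations are detected equally well. That condition can fail for E11.5 germ cells, which look falsely depleted unless sections receive extra fixation. Here both populations are somatic, and somatic cells stain normally after routine fixation, so the existing images are suitable. She should measure mean intensity within DAPI-dense foci, subtract background, divide the gonadal value by the mesonephric value for each embryo, and summarise those ratios across embryos.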